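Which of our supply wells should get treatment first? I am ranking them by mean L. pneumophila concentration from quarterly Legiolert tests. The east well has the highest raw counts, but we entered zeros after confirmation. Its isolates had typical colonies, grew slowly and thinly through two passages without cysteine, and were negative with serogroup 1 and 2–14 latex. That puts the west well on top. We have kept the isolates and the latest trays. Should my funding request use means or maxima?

Best answer: Either statistic could pick the wrong well while those zeros remain. Some L. pneumophila combine persistent, weak growth without cysteine with negative latex reactions. A resident strain like that would be erased from your data every quarter.

Restore the east counts and flag them as presumptive L. pneumophila. Then test each saved isolate by mip qPCR or duplicate MALDI-MS, accepting an identification with at least one score above 2.00. Either method can confirm the species, though you should seek agreement between them for counts above your action level.

Where a sample fails to confirm, try its other positive tray wells and dilutions. Enter a nondetect only if those also fail species-level testing. Older samples that cannot be resolved should stay presumptive. Evidence for these strains is geographically narrow, so do not assume yours is one without testing.

Now rank the wells again, showing means and maxima both with and without the unresolved counts. If the east results confirm, that well moves to the top on concentration.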